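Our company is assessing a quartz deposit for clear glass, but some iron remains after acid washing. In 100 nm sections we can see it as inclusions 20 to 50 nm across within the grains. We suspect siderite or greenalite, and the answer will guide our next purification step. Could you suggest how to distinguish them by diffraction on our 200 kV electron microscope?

Use the beam to amorphize the surrounding quartz first, since it succumbs before either candidate. Otherwise it swamps the pattern and creates double-diffraction spots that survive subtraction of its reflections. Try an unimportant inclusion, as this rests on experience with chert.

Save an initial pattern, then irradiate the whole selected area, without fully focusing, until only a halo near 4 Å remains of the quartz. Record again and index the spots that stayed in place. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. For greenalite, require the roughly 23 Å superlattice alongside 7.2 Å layers, viewed edge-on.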